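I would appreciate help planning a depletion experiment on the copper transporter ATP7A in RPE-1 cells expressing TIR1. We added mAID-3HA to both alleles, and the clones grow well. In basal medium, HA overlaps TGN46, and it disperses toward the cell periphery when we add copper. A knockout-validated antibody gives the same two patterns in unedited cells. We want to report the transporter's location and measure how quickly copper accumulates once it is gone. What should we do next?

Go ahead with the line you have for both imaging and depletion.

A degron cassette sometimes holds a multipass protein in an early secretory compartment without affecting growth. When the fusion is the only evidence of location, that possibility justifies a separate knock-in with just a small epitope. Your antibody has already shown where untagged ATP7A resides, however, and the fusion matches it both at rest and after copper addition. The trans-Golgi signal is its real address, and another line would not change that conclusion.

1. Prepare the location figure from cells that have not received auxin. Show HA with TGN46 in basal and copper-supplemented medium, next to the antibody images of unedited cells. Include unedited cells stained for HA to establish background.
2. Run an auxin time course, sampling at 0, 30, 60, 120 and 240 minutes. Blot with a loading control, and choose the earliest time at which loss is essentially complete. Extend the series if protein remains.
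3. Stain cells at that time to see whether any residual signal comes from a few unresponsive cells.
4. Set up degron and parental cultures, each with auxin or vehicle, in one batch of medium. Untreated degron cells reveal any baseline effect of the tag on copper handling, while treated parental cells reveal effects of auxin itself.
5. Collect samples at intervals after depletion, wash away external copper, and measure cellular copper by ICP-MS. Normalize to protein or cell number, and repeat on separate days.
6. Check that a degron-free copy prevents the accumulation, and that an independent knockdown changes copper in the same direction.

You can then report that ATP7A resides in the trans-Golgi network under basal conditions, and estimate the accumulation rate from the difference between treated and untreated degron cultures, corrected for any auxin effect in the parent.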